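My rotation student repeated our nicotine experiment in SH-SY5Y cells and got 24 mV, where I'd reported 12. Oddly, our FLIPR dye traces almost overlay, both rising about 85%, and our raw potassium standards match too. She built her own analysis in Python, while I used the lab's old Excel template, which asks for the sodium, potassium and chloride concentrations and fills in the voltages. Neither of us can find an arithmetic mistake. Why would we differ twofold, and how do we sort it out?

You're almost certainly assigning different voltages to the same potassium standards, and her 24 mV is more plausible. A template that asks for sodium, potassium and chloride is probably using the Goldman-Hodgkin-Katz (GHK) equation, while your student probably used the Nernst equation for potassium alone. Going from 5 to 50 mM potassium is about 60 mV by Nernst, but only 30 to 35 mV by GHK with textbook permeabilities. If those overstate your cells' sodium and chloride permeability, every response comes out too small.

To check, put the voltages you each assigned to the standards side by side. If hers span twice the range, run her script with your voltages and it should return about 12 mV. Look for the template's permeability ratios and internal concentrations, which may be in hidden cells. If you both used the same equation, compare those constants and the logarithms, since LOG is base 10 in Excel but np.log is natural, a factor of 2.3. If the assigned voltages agree, compare background subtraction and curve fitting.

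Then regress background-subtracted ln(F/F0) on ln(K) for standards above 10 mM, allowing an intercept. If potassium dominates the potential, the slope is the magnitude of the dye's apparent charge, z, and ΔV = (25.4 mV/|z|) × ln(F/F0) at 22°C. Expect roughly 0.6 to 0.7 for the blue dye at room temperature, though other conditions may shift this. Her result implies 0.65 and yours 1.3, and 1 or more suggests a compressed voltage axis.

Potassium may not dominate in SH-SY5Y cells, though. A slope well below 0.6 could mean Nernst overestimates changes twofold or more, and needs an electrical check. Clamping with valinomycin makes Nernst more appropriate, although it can interact with anionic dyes.

The best way to settle it is to have someone current-clamp a few cells in your low, middle and high potassium buffers and in nicotine. Failing that, calibrate with gramicidin in buffers where NMDG replaces sodium, which avoids the resting permeability assumptions.

Meanwhile, the experiment itself has replicated. Report the 85% rise as the main result and give millivolts as an estimate, stating the equation and constants. If the template uses borrowed permeabilities and the slope checks out, replace your 12 mV with the refitted value.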